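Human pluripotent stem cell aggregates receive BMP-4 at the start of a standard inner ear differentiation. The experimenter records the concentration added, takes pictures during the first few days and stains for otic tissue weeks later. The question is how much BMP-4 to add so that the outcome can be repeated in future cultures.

The signal cells receive depends on concentration multiplied by activity per nanogram. Activity changes between lots, so fixing concentration cannot fix the signal. Stronger signaling makes the day 3 outer epithelium thinner, so thickness reflects the effective dose. It follows that each preparation should be titrated to a common thickness. Span 0 to 20 ng/mL, average three positions on about ten aggregates per dose, and choose the mean nearest 36 µm (SD roughly 6 µm). That value is empirical and findings differ between laboratories, so test it against day 21 otic staining.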